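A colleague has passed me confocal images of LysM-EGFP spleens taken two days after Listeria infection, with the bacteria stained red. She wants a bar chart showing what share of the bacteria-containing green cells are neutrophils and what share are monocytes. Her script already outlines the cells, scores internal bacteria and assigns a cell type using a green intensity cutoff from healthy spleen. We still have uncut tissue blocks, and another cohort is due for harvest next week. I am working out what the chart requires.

Both bars depend on that cutoff, and it comes from the wrong condition. By day two, I expect splenic neutrophils and inflammatory monocytes to be about equally green. The script would still produce percentages, but they would mostly reflect where the line cuts through a shared peak. The evidence for this merging is narrow, so I will test it in our mice first.

1. I will take infected and uninfected reporter spleens from next week's harvest, matching her dose and time point, and acquire them at identical cytometer settings.

2. I will keep EGFP out of the gating, since using it would make the test circular. Within CD11b-positive cells, my neutrophils will be Ly6G-positive and Ly6C-intermediate, and my monocytes will be Ly6G-negative and Ly6C-high.

3. For every mouse, I will divide neutrophil median EGFP by monocyte median EGFP. I expect a severalfold ratio at rest and something near one after infection.

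4. I will give both histograms the same bins, scale each to total one, and sum the lower value across bins. With equally common populations, even the best brightness rule mislabels a fraction equal to half that sum.

5. I will confirm that the healthy peaks separate and that the antibodies still resolve both infected populations. Merged green peaks would then probably be real.

6. I will compare each population with its own baseline. Brighter monocytes would make the script credit too many infected cells to neutrophils, while dimmer neutrophils would make it credit too few.

If the overlap is substantial, moving the cutoff cannot rescue the chart. I will report the current images as counts of bacteria-containing myelomonocytic cells. To get her two bars, I will cut fresh sections and identify the subsets with antibodies, including one against Ly6G.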